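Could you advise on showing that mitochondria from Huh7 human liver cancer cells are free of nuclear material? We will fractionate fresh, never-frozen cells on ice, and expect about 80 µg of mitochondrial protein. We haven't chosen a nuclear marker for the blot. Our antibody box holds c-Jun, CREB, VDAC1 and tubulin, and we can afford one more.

Most people would worry first about nuclei rupturing during thawing, but your cells will never be frozen.

I would think harder about letting a single protein stand for nuclei. Markers earn their reputations in a few settings, and elsewhere may label more than intended. A genetic driver used to target one set of mouse neurons sends tau protein toward a different brain region when the injection goes slightly deeper, possibly because another cell type there carries the same marker.

Your two obvious candidates could likewise report a second location, leading you to reject good mitochondria. CREB has been reported in the organelle, and c-Jun and Jun-D both reside there in HepG2 cells. For Huh7 I can only suspect the same, but a band from any of these would leave purity unresolved.

Spend the money on an antibody to histone H3, a structural component of chromatin. Pellet nuclei at 720 × g for 7 minutes, then spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. Load 15–20 µg per fraction. Look for strong nuclear H3, and a mitochondrial lane with enriched VDAC1, faint tubulin and little or no H3.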